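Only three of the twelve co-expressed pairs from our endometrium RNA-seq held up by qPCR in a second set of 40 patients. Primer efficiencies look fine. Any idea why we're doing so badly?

My best bet is that many of the original pairs were chance hits or shared a confounder, especially if you picked the strongest correlations from a small cohort. I'd check these in order:

- Cycle phase or cell composition can drive endometrial correlations. Colour both cohorts' scatterplots by phase, then adjust for phase, hormone treatment and epithelial versus stromal content.
- Selection inflates correlations. Bootstrap the RNA-seq, use Spearman, and drop pairs that depend on a few patients.
- Genes can still track library size after normalisation, creating false pairs. Plot each against log library size, and if they trend, see whether the pair survives partial correlation controlling for it.
- Unstable reference genes distort qPCR correlations. Normalise to two or three verified across phases.

Compare confidence intervals too, since 40 patients give only about 50% power at r = 0.3. The quickest discriminator is qPCR on the original RNA. If the pairs hold there, suspect selection or cohort differences. If not, check normalisation on both platforms and targeted isoforms.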